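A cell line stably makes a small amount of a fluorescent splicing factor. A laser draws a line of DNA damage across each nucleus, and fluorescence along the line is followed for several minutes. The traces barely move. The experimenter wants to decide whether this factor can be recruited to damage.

Increase the available protein before concluding anything. Compare vehicle with an hour of 50 μM DRB or, separately, 100 nM spliceostatin A, and also try roughly tripled expression.

The reason follows from mass action. Only unoccupied molecules can bind, so below saturation, enrichment scales as sites × affinity × free fraction. Splicing can hold that last term near zero, hiding good sites. Inhibiting transcription or splicing releases molecules, and overexpression supplies spares. Stripes under all three conditions suggest limited availability, without proving normal endogenous recruitment. Evidence is narrow, so check that the drugs speed photobleaching recovery.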